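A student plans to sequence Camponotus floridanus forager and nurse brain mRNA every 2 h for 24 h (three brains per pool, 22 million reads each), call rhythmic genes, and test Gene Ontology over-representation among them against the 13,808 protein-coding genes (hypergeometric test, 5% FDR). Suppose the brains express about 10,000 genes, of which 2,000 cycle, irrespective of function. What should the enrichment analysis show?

The analysis will probably report significantly enriched terms even though cycling is unrelated to function, because the background is wrong.

A gene can be called rhythmic only if it is expressed in the brain. Among expressed genes, 20% cycle, but the test expects 2,000 out of 13,808, or about 14.5%. Any category whose members are nearly all expressed will therefore look about 1.4-fold enriched. For a term with 500 genes, all expressed, roughly 100 will cycle against an expectation of 72, giving a p-value of the order of 0.0003. Larger terms will be more significant still, while small ones will mostly lack the power to pass.

The resulting list will favour broad housekeeping and neuronal functions, such as RNA processing, protein metabolism and intracellular transport, and will describe what a brain expresses. The 5% FDR offers no protection, because it cannot correct a biased null expectation.

The student should use the roughly 10,000 genes actually tested for rhythmicity as the background. Essentially no terms should then be enriched.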